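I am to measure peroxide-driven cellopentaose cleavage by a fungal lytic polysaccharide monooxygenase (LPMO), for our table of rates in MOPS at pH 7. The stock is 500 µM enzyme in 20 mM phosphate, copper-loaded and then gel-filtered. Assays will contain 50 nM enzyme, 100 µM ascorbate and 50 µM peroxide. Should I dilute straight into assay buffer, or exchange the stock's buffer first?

Most people would worry about loose copper generating extra peroxide, but gel filtration has removed the excess.

What catches my eye is a concentrated storage ingredient travelling with the enzyme. Supporting ingredients can change an outcome when their abundance magnifies weak effects. In some fungi, even the sugar that protects wall-free cells can decide whether DNA transfer works, for unknown reasons.

My candidate would be phosphate. At 50 mM it can slow an LPMO's copper reduction about tenfold, lowering output if re-reduction becomes limiting, and can separately hasten inactivation. But that needs plenty of phosphate in the reaction. My 10,000-fold dilution leaves 2 µM, far below even the ascorbate.

So I will skip the exchange, make two successive hundredfold dilutions into MOPS, with the second forming the assay, and report the rates under MOPS as usual.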